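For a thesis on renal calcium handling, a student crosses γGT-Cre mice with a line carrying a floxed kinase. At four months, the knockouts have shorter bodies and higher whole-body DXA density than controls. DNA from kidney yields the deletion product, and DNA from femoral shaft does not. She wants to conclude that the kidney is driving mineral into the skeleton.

A deletion band requires sampled cells whose lineage once expressed Cre. Limbs and vertebrae descend from different embryonic tissues, so a negative femur cannot clear the spine, where γGT-Cre can recombine. Next, DXA density equals mineral divided by projected area. Wedged or fused vertebrae can shrink that area and shorten the body, producing both findings without extra mineral. She should therefore assay spine separately, X-ray it and check for curly tails. Spinal deletion is little studied across genes, but if she finds it, her argument should rest on excision-negative bones and blood chemistry.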